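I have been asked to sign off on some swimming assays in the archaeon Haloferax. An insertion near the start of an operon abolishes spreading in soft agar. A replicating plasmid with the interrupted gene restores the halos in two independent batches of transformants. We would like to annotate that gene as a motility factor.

Halos alone cannot tell me which genes came back. The plasmid might have restored downstream transcription in every clone of both batches. Recombination with the chromosome is the suspected route, though it is unproven.

I need downstream RT-qPCR from the assayed cells, comparing rescued clones with wild type, mutant and empty vector. I also need junction PCR for plasmid integration and PCR from outside the cloned region for repair. If swimmers still lack downstream expression, the supplied gene suffices. If expression has returned, I can only link the operon to motility.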